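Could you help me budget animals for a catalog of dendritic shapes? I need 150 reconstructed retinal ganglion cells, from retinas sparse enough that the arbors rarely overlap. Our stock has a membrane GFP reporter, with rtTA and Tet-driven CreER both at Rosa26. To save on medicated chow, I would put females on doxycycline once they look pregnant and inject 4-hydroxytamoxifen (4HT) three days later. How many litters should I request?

Your litter count depends mostly on when doxycycline begins. A visibly pregnant female is past the cutoff of about embryonic day 5 (E5), after which this stock yields few or no labeled ganglion cells, however generous the 4HT dose.

Check plugs daily instead. Begin chow containing 1.75 mg/g doxycycline at E2–E4, and give the mother one intraperitoneal 4HT injection at E10–E12. Aim for 1–50 cells per retina. Yield depends on dose and can be zero, so request pilot litters first.

Compare starts at E0, E2–E4 and after E5, with the same chow, 4HT dose and injection day. Give each schedule doxycycline-only litters, since feeding from conception causes some recombination without 4HT. Choose a regimen with traceable cells and unlabeled controls.

Then divide 150 by the mean number of traceable cells per labeled retina. Multiply by about 1.5, because roughly a third of retinas will be blank even on a working regimen. Divide by the retinas of the right genotype expected per litter, and request that many litters once the pilot is scored.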